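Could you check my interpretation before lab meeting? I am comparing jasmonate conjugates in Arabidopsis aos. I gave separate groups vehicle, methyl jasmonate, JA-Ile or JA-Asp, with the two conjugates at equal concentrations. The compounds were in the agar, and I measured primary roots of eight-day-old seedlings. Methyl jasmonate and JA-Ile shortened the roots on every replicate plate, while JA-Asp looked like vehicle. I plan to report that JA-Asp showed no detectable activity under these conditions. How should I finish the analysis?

Your reading is sound, so go ahead with the ordinary analysis.

Negative conjugate results become uninterpretable when people spray flower buds to restore fertility. There, JA-Ile itself essentially fails, apparently because it cannot reach the enclosed anthers in time. Your roots grew in contact with the compounds, and JA-Ile supplied by the same route worked. The assay has therefore shown that it detects an active conjugate.

1. Average root lengths within each plate, and treat plates as your replicates.
2. Calculate percent inhibition as 100 × (1 − treated mean / vehicle mean).
3. Compare the plate means with vehicle using analysis of variance and Dunnett's test, including sowing date as a block if it varied.
4. Plot every plate and give confidence intervals, so that readers can see how large a JA-Asp effect remains compatible with the data.

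State that JA-Asp did not detectably inhibit root growth at a concentration at which JA-Ile did. Keep that claim to the tissue and dose tested. You need no additional delivery experiment to make it.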